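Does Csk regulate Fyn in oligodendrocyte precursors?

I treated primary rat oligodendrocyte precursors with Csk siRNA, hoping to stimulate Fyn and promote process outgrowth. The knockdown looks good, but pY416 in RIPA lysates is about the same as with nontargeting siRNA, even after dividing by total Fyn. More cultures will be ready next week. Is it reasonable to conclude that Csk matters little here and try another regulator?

Blots like yours can arise when only a small share of the kinase responds. Adaptors bring Csk to the plasma membrane, so losing it may leave Fyn deeper in the cell unaffected. Lysis blends those populations, and neither dividing by total Fyn nor immunoprecipitating it separates them.

Next week, enrich for kinase bound to surface proteins. Give intact cells 0.5 mg/mL sulfo-NHS-biotin in PBS for half an hour at 4°C, then quench with 50 mM glycine. Replace RIPA with 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100, plus protease and phosphatase inhibitors. This swap matters because Fyn carries no biotin, and SDS can strip it from its partners.

Keep an input aliquot and put the rest over streptavidin beads. Wash, elute, and calculate R = bead pY416 / input pY416 from one membrane. If knockdown repeatedly raises R while input holds steady, that supports local activation.

I am extrapolating from mouse neurons, so check that your beads recover Fyn, and only when biotin was added.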